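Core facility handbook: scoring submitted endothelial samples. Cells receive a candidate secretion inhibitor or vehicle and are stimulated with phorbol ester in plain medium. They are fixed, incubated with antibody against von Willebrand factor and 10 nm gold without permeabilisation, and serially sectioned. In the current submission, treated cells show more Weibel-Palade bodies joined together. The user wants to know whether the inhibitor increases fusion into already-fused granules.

A hasty report blaming the antibody would discard a valid comparison. That problem arises when antibody traps cargo in living cells whose release is already slowed, probably stalling clathrin-mediated retrieval. Here it was added after fixation, so proceed normally.

1. Score the fraction of gold-labelled granules clearly touching another, using serial sections to avoid missing contacts.
2. Subtract vehicle from treated. This estimates the inhibitor's own effect, so no extra antibody arms are needed.
3. Report the difference with its uncertainty, noting that contact is a proxy for fusion and does not identify the mechanism.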